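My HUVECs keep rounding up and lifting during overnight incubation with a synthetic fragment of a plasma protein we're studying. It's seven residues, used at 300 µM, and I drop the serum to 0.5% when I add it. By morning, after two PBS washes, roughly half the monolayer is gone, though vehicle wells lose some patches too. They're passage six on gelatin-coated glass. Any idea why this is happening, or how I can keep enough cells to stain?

Since vehicle wells suffer too, low serum and washing are probably loosening cells from gelatin, which holds poorly on glass. Switch to 10 µg/ml fibronectin, ideally on imaging plastic, with 2% serum and passage three or four cells. Skip the washes and add an equal volume of warm 8% formaldehyde directly for 15 minutes.

The extra loss could be the peptide competing for integrins, especially if it comes from fibronectin, vitronectin or fibrinogen. Check for a known binding motif, and compare 30, 100 and 300 µM against a scrambled control.

Look before washing. Live cells rounding within two hours, with the scramble unaffected, suggests competition. If both peptides cause damage, check the stock's pH and try an acetate salt. Failing that, fix at four to six hours.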